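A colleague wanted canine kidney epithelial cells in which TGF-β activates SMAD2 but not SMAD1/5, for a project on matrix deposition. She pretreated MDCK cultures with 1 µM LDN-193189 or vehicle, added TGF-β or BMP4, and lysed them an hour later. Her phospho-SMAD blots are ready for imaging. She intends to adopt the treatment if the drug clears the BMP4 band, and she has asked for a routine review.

The BMP4 lanes can show that the drug is active, but they cannot validate it against TGF-β. At 1 µM, LDN-193189 abolishes BMP-induced SMAD1/5 phosphorylation yet only weakens the TGF-β-induced signal. One unproven explanation is that inhibited ACVR1 still recruits SMAD1/5, which neighboring TGFBR1 phosphorylates inefficiently. Her treatment could therefore understate the role of SMAD1/5 in matrix deposition.

The essential change is to add a little SB-431542. SMAD1/5 phosphorylation is more sensitive to this TGFBR1 inhibitor than SMAD2 phosphorylation is, so a low dose can remove the remainder selectively. She should proceed as follows.

1. Run a time course and harvest at the phospho-SMAD1/5 peak, usually near one hour. The signal often fades, so a late harvest can resemble inhibition.
2. Combine 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. The customary 10 µM would block both arms.
3. Prepare unstimulated cultures and TGF-β-treated cultures with vehicle, each drug alone, both drugs, or 10 µM SB-431542. Retain BMP4 with and without LDN-193189.
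4. Blot for phospho-SMAD1/5 and phospho-SMAD2, and normalize the intensities. For each, calculate the remaining response as (inhibited − unstimulated) / (TGF-β alone − unstimulated).
5. Titrate SB-431542 within the combination. Take the lowest dose that brings phospho-SMAD1/5 to baseline while phospho-SMAD2 stays near its uninhibited level.
6. Check that ID1 and ID3 induction drops sharply and JUNB induction persists. If JUNB induction falls, use less SB-431542.
7. Confirm any matrix phenotype by deleting SMAD1 and SMAD5 if feasible, because incomplete knockdown can miss a real requirement.

These doses come from a few human and mouse mammary lines, so they are only starting values for dog kidney cells. The evidence on the size of the residual signal is qualitative, and her own blots must supply that number.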